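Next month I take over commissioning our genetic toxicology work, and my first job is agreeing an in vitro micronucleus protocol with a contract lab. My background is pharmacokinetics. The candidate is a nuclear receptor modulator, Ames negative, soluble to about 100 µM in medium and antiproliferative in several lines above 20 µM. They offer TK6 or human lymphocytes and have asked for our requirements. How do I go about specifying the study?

Ask for a GLP study to OECD 487 and ICH S2(R1), preceded by a range finder. I'd choose human lymphocytes with cytochalasin B, because scoring binucleates confirms that cells have divided, which matters with an antiproliferative compound. TK6 is equally acceptable, and better if the lab's historical data are stronger or you expect mechanistic follow-up.

I'd specify the following:

1. Include three arms: 3 to 6 hours with and without S9, sampled at 1.5 to 2 normal cell cycles, and continuous treatment without S9. Allow for extended recovery if the range finder shows marked delay. If you use TK6 and these arms are negative with marked arrest, provide for a 48-hour treatment without S9, then washout and about 23 hours in cytochalasin B. A 24-hour exposure can miss a weak genotoxicant that slows these cells, such as oestradiol, even with recovery. The benefit for other compounds is unproven, so justify this nonstandard arm in the protocol as a precaution.
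2. Run the range finder up to precipitation. The ICH ceiling is 1 mM or 0.5 mg/mL, whichever is lower, but cytostasis or solubility will limit you first.
3. Set each arm's top concentration at about 50 to 55% cytostasis, or the lowest precipitating concentration if that comes first. Require a proliferation measure, such as replication index for lymphocytes or relative population doubling for TK6, because viability misses arrest.
4. Treat at eight to ten concentrations, closely spaced where growth falls, and score at least three, spanning little toxicity to the limit. Spare concentrations often save a repeat.
5. Use duplicate cultures and score at least 2,000 binucleates per concentration on coded slides.
6. Include vehicle controls with DMSO at 1% or less, plus mitomycin C, cyclophosphamide with S9, and an aneugen such as vinblastine. Ask to see historical control ranges.
7. Agree the criteria beforehand. A clear positive needs a significant increase, a concentration trend and values outside the historical negative distribution.
8. Include formulation analysis, and retain spare slides for centromere FISH. This distinguishes chromosome loss from breakage, and loss can support a threshold argument based on exposure margins.

Send the lab your solubility, growth and protein binding data with the certificate of analysis. Ask to approve the concentrations before scoring, and settle who pays for a repeat if an arm misses its cytotoxicity target.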